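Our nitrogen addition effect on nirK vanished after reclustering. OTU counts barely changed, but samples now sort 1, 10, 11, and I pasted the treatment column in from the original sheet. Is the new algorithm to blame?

Probably not. Your samples now sort as text (1, 10, 11), while the pasted treatments presumably follow numeric order, so many samples will have the wrong label. That would easily erase a real effect.

Put the sample IDs and treatments beside the original sheet to confirm. Then join the metadata by sample ID, check that every ID matches exactly once, and rerun. In R, use match() to put the metadata in OTU table order, since vegan pairs rows by position. Redo any other pasted columns too.

If the effect is still missing, run both OTU tables through identical filtering, normalisation and tests, checking for dropped samples. Only a difference that survives this implicates the clustering. In future, IDs like S01 and S02 will sort properly either way.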